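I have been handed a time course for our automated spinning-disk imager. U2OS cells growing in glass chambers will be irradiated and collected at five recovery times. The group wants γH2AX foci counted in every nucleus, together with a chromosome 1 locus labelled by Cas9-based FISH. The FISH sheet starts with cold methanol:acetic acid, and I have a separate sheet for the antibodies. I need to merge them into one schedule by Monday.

If I start with the FISH fixative, the acid will extract histones, and no imager can recover that signal. Finished staining, though, survives acid without a crosslinker. I will therefore fix in cold methanol, complete both the primary and fluorescent secondary incubations, and only then apply methanol:acetic acid and do FISH. Counts should hold, but contrast and measured colocalization may fall, so I will set thresholds on fully processed chambers. Other labs report mixed results, so I will first check my counts against methanol-only chambers, including lightly damaged ones.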